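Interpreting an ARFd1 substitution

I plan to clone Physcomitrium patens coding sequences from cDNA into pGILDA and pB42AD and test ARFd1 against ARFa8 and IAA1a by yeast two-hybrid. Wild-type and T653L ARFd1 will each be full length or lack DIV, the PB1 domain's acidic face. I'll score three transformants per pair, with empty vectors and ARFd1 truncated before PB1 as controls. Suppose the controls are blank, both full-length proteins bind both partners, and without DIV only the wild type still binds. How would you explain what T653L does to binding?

I start from how PB1 domains bind head to tail, with a basic face meeting a partner's acidic face. Full-length ARFd1 can dock in either orientation, so losing one face can leave the reporter on. Without DIV, it depends on its remaining face, and the blank pre-PB1 truncation ties that binding to the PB1 remnant.

Following the signal from cDNA, each fusion must be made, fold, escape degradation, enter the nucleus and bind. Could yeast distort those steps relative to moss? It could, but PB1 contacts are direct, all constructs share the host, and both full-length proteins work. A general host effect would hardly single out one construct.

Could the truncated mutant be selectively degraded? Removing DIV cuts into a compact fold, so I would check its abundance by immunoblot. Still, each change alone preserves binding, and two alternative interfaces already predict this pattern without any protein loss.

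I would therefore conclude that T653L most likely disrupts the DIII side of PB1, corresponding to the basic face, which contacts the acidic faces of ARFa8 and IAA1a. The full-length mutant still binds through DIV, masking the defect. Removing DIV as well leaves it with no working interface.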